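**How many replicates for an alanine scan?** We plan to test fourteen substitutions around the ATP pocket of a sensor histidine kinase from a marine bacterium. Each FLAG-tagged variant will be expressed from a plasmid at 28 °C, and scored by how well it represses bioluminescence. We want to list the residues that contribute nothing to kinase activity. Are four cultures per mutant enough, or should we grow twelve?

**Best answer:** Neither number will give you that list, because you would be declaring a part intact from an outcome several steps downstream. Such outcomes often reach their limit while the process driving them has plenty to spare. A Borrelia mutant that colonises ordinary mice poorly can equal its parent in immunodeficient mice, probably because bacterial numbers in both infections approach a ceiling.

Your limit is full repression. A badly weakened kinase can still reach it, so important residues would land on your list, and twelve cultures would only measure the same darkness more precisely.

Keep four cultures, and spend the saved effort measuring autophosphorylation. Purify the normal-looking mutants first, with wild type and a control whose phosphoaccepting histidine is replaced by alanine. Incubate equal amounts with [γ-32P]ATP, and compare label per protein over times when wild type is still linear, at least three times. Call a residue unimportant under these conditions only if both repression and labelling rate are normal.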